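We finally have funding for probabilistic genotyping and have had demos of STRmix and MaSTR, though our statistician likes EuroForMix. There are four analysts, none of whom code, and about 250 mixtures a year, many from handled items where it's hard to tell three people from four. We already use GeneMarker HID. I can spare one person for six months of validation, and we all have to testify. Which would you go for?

I'd go for STRmix. It can evaluate a range of contributor numbers, which suits your three-or-four problem, and its extensive published validation, training and court history will help four people who must testify. You can keep GeneMarker HID and export your data.

The others win in different circumstances:

- MaSTR is better if STRmix's recurring costs would squeeze out training, or close GeneMarker integration is your priority.
- EuroForMix is free, well published and needs no coding, but I'd choose it only if your statistician can provide lasting support, including in court.

Before signing, have both vendors analyse the same ten known mixtures from your lab, including weak, degraded three- and four-person samples. Compare analyst time, clarity of diagnostics and five-year cost, including upgrades. For MaSTR, ask for the Overall LR and confirm its definition in that version, since its Simple ("sub-source") LR can falsely support inclusion when three people are modelled as four.

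Six months is tight, so limit validation to one kit and platform, with up to four contributors. Allow roughly two months for samples and model parameters, three for sensitivity, specificity, precision and wrong contributor numbers, and one for documentation, following SWGDAM or your national guidance. The contributor range feature needs validating too.

Book training for all four analysts early, and have each interpret part of the validation set and face a mock cross-examination. It is much easier to defend work you helped to do.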